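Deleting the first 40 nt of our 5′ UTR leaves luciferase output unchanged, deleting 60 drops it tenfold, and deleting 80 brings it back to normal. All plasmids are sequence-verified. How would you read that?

My bet is that the 60 nt deletion creates an inhibitory fold. Removing one side of a native stem could free its partner, between 60 and 80, to form a hairpin near the cap or start codon. Alternatively, 40 to 60 normally counteracts a repressive element in 60 to 80.

First check whether that junction creates an upstream AUG or splice site, and mutate any you find. Then compare predicted folds and run RT-qPCR on DNase-treated RNA. Low mRNA points to transcription, splicing or decay, while normal levels point to translation.

If a hairpin is predicted, disrupt it and restore it with compensatory mutations. Otherwise, replace 40 to 60 and 60 to 80, separately and together, in the full-length UTR to test for real regulatory elements.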